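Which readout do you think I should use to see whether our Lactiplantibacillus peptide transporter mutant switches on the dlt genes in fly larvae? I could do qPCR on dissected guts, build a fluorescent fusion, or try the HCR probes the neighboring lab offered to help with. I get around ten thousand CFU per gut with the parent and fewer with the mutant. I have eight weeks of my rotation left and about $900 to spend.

I'd use RT-qPCR on pooled guts, which best fits your time and budget. Start with 20 to 30 guts per pool and four independent pools per strain. Bead-beat, treat with DNase, and measure dltA and dltD against two bacterial references, such as gyrB and rpoB, with no-RT controls. Match larvae by stage, since the mutant may slow development.

Pilot the mutant in week one. If reference Cq values exceed about 30, pool more guts and use gene-specific reverse transcription. Sample bacteria from the food too, to see whether induction is gut specific. If dlt stays low, check an unrelated gene the parent induces in the gut before claiming specific regulation, since a starved mutant might be unable to induce anything.

HCR is the fallback if signal stays weak or location matters, especially if your neighbors share amplifiers. A fusion could consume most of your rotation, so I'd skip it.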